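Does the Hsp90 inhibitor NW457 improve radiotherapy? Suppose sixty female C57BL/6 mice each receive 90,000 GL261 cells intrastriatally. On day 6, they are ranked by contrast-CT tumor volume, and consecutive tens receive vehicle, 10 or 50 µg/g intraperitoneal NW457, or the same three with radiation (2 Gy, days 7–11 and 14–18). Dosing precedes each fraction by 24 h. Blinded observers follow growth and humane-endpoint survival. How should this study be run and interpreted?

Let's ask what a six-group comparison relies on. It works when animals are interchangeable at the start, either because they are nearly uniform or because chance distributes their differences. Intracranial GL261 tumors are not uniform: day 6 volumes can easily differ severalfold, and a larger tumor reaches a humane endpoint sooner.

With random allocation, we would expect only modest chance imbalance, which baseline adjustment could handle. But here we rank the mice and assign consecutive tens. One group gets the ten largest tumors, another the ten smallest, and the groups' starting volumes essentially do not overlap. We have made the imbalance as large as possible.

How much does that matter? If tumors double in roughly three days, a fourfold difference is a head start of about six days, comparable to the survival gain we might hope for from the drug. If we rank from largest to smallest, radiation plus high-dose NW457 gets the smallest tumors, and even an inert drug could show an apparently dose-dependent benefit. Ranking the other way could hide a real one. Blinding cannot remove this, and neither fold-change normalisation nor covariate adjustment can reliably rescue it, because treatment and starting size are almost completely confounded.

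As written, then, the study cannot tell us whether NW457 improves radiotherapy. We should keep the CT ranking, apply predefined engraftment criteria, divide the mice into ten consecutive blocks of six, and randomly assign one mouse per block to each treatment before the first dose on day 6. Unirradiated mice should receive matching anesthesia and handling. We then compare growth and survival for each drug dose plus radiation against vehicle plus radiation, accounting for baseline volume. A benefit there supports improved therapy, while a claim of more than additive action requires a drug-by-radiation interaction using the drug-only arms.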